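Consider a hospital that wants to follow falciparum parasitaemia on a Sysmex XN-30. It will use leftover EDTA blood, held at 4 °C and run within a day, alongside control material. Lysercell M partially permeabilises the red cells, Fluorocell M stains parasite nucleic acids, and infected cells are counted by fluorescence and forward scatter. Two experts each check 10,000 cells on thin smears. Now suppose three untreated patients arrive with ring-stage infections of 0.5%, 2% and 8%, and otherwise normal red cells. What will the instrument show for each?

If these counts came out wrong while the control material passed, the place to look would be the wait in the refrigerator. Stabilised controls check the reagents, fluidics and optics, but cannot tell you whether a patient's infected cells have lysed or lost their staining. Smears made from the same stored tube could share any cell loss, so even agreement with microscopy would not fully exclude it.

To matter, though, storage would have to remove a substantial share of the infected cells, roughly a fifth or more before it stood out from counting error in the lowest sample. That is unlikely within a day at 4 °C. Ring-infected cells are fairly robust, cold arrests development towards schizont rupture, and the dye needs nucleic acid to be present rather than a viable parasite. Small shifts in fluorescence should leave the cells inside the counting region. Days of storage, warmth or accidental freezing would be different, and your patients have no drug-damaged parasites to complicate matters.

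At 8%, some cells will also carry two or more rings. These fluoresce more brightly and could be assigned to a later stage, but each still passes the detector as one infected cell. The total should therefore hold, provided your microscopists also count infected cells rather than individual parasites.

You should see all three samples flagged positive, with a predominantly ring-form population and infected red cell percentages close to 0.5%, 2% and 8%. Assuming 4.5 million red cells per microlitre, that is roughly 22,500, 90,000 and 360,000 infected cells per microlitre. Each expert will find about 50, 200 and 800 infected cells, giving approximate 95% sampling ranges of 0.36 to 0.64%, 1.7 to 2.3% and 7.5 to 8.5%. Differences of that size from the instrument are expected, and your handling plan is sound as it stands.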